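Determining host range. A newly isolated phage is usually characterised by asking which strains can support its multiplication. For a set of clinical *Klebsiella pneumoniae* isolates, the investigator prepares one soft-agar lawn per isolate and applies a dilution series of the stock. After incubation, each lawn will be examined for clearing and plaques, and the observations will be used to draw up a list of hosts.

Plates cannot classify an isolate that gives an opaque zone without plaques. Most such isolates produce no titre increase in liquid, but some do. Incubate each in LB with 0.1 phage per cell for 24 hours, shaking at 37 °C, and compare initial and final cell-free titres on the propagation strain. Include phage-only, isolate-only and propagation-strain controls. The source of an increase, whether bulk stock, variant or prophage, is not established. Record isolates with a reproducible increase beyond assay error and control changes as hosts, in a separate "amplifies in broth" category.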